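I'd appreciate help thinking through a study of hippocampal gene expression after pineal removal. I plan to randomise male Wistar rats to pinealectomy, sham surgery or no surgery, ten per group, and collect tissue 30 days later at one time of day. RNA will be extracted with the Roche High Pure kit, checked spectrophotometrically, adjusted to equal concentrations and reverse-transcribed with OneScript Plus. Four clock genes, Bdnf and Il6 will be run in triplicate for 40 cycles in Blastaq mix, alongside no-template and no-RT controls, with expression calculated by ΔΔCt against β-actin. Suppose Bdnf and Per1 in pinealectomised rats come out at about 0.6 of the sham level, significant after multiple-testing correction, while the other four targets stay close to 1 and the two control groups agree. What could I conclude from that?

Let's start with what the method assumes. Column extraction and ΔΔCt work most simply on uniform material, such as cultured cells, with clean RNA and a steady reference. Hippocampus is fatty, and its β-actin can change with plasticity. Could either give us 0.6? We'd need a group-specific bias of about 0.74 cycles. Lipid carryover should be similar across groups, and a β-actin shift would move all six targets together. Four stay near 1, so neither explanation fits well.

We also assume that one sample represents the tissue's usual state, whereas Per1 and Bdnf vary through the day. A shifted rhythm could give us 0.6 without changing the daily mean. Three unchanged clock genes make a large shift of the whole clock less likely, though we should still tie our claim to the hour sampled. As for surgical injury, we're comparing against sham, and sham agrees with unoperated.

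We can therefore conclude that pineal removal lowers hippocampal Bdnf and Per1 mRNA by about 40% at that time of day, 30 days on, with no detectable change in the other targets. Showing that melatonin loss is responsible would take a replacement group, and describing the rhythm would take a time course.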